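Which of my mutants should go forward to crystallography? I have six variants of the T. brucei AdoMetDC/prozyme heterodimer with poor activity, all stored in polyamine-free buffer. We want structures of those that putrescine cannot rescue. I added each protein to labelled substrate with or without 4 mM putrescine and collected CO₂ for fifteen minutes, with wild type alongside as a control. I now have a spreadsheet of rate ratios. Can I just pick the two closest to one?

I would repeat the measurement before choosing. Your proteins first met putrescine when the reaction began, and activation of this enzyme appears to be slow even at millimolar concentrations. A variant that responds well given time could therefore land on your unrescuable list. Wild type cannot reassure you, since it gains only about 20% anyway, whereas some impaired heterodimers gain twentyfold or more.

Split each variant into two tubes without substrate, one with 4 mM putrescine and one with buffer. Keep both capped at 37°C for two hours. Start with a little prewarmed labelled substrate, maintaining the putrescine level, seal with the trap in place, and stop with acid while product formation is linear. Subtract blanks and recalculate your ratios.

The two hours comes from a reported observation, and the error from skipping it is unknown, so you cannot correct the old spreadsheet. For your finalists, assay both tubes after 0, 30, 60, 120 and 180 minutes. Basal activity reportedly survives the warming, but a fragile mutant might decay and look falsely rescued. Choose variants that stay unresponsive throughout.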